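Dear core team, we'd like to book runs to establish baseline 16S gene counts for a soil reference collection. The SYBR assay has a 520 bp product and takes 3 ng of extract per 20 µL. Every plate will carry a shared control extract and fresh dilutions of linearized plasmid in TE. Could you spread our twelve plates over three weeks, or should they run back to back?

Drift between weeks need not trouble you, since every plate has its own standards and a shared control.

Those safeguards, however, leave one difference in place: the yardstick has a much emptier background than the things it measures. Any bias that follows will repeat faithfully in every run and look like good reproducibility. Here, if the sparse plasmid wells amplify more slowly than the soil wells, your whole collection will be catalogued with inflated counts.

Long SYBR assays can behave just this way when total DNA is very low, despite acceptable standard curves. Please book one preliminary plate. We'll test non-target carrier at 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and typical extracts, comparing efficiencies from each well's own curve. The lowest dose that aligns them, likely about 0.05 ng/µL, will go into the master mix for all wells. With that settled, three weeks is fine.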